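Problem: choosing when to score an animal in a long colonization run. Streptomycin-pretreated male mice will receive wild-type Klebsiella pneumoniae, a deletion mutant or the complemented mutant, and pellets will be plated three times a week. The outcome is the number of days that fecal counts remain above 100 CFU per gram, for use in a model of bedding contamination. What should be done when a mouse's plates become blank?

Score the animal from its fecal series. Blank plates mislead when they are used to claim clearance or failed internal rescue, because Klebsiella can remain in these mice for months after fecal detection stops. Your outcome is time above a stated fecal concentration, which pellet culture measures directly whatever remains inside. Gut segments are therefore unnecessary. Make sure the amount plated can detect 100 CFU per gram, continue the scheduled sampling, and record the last day above that level. Report the result as duration of shedding above the threshold.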